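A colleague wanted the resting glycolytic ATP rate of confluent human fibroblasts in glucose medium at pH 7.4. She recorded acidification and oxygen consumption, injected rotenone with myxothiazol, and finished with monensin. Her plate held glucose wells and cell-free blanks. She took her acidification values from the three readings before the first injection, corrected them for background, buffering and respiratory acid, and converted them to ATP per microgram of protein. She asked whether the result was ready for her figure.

Her calculation is appropriate. These drugs call for extra care when acidification measured after them is converted to maximum glycolytic capacity. In that state even cells without sugar can give an appreciable signal, and matched sugar-free wells are needed to judge how much the capacity might be overstated.

Her acidification readings, however, were all taken before any drug reached the cells. The floor seen after treatment does not apply to them, and deducting an allowance for it would bias her resting rate downward. She needs no additional wells for this figure.

The review therefore comes down to the ordinary arithmetic. Blank-corrected acidification in mpH/min, divided by buffering power in mpH/pmol H⁺, gives total proton production. Mitochondrial oxygen consumption is the resting rate minus what remains after rotenone and myxothiazol. About 0.95 times that value is respiratory acid and is subtracted. The remainder converts at one ATP per proton and is divided by protein, which is reasonable for cells on glucose with negligible growth. She can plot the result as it stands.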